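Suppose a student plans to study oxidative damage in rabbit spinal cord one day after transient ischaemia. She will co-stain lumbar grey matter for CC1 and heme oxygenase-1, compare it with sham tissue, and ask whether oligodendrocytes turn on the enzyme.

**What else might the double-positive cells be?**
They might be neurons. CC1 staining marks grey matter neurons near a day-old contusion in mice, although this is not established for rabbit ischaemia.

**Would clean shams settle it?**
No. The neuronal signal appears after injury, so she must examine ischaemic tissue with non-mouse anti-NeuN, cell shape and a control omitting CC1.

**What should she do if neurons stain?**
She should try confirming each cell with a non-mouse SOX10 antibody. Failing that, she should report grey matter identity as unresolved and restrict oligodendrocyte conclusions to white matter.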